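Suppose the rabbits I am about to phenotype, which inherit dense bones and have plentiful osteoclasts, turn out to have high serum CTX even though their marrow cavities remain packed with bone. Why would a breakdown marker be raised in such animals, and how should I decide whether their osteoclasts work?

In dense-boned mice, CTX can reach roughly 2.5 times normal while cultured osteoclasts barely resorb mineral. That is not established in rabbits, and the cause is unsettled. Many weak cells on an enlarged surface might add up, or low calcium, high PTH and rickets might increase collagen breakdown.

Dividing by TRAcP 5b could mislead if TRAP secretion also suffers. Instead, differentiate equal numbers of affected and wild-type spleen precursors on bone slices and compare pit volume per osteoclast. This tests the cells without explaining the CTX. If only the affected osteoclasts resorb poorly, consider them defective.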